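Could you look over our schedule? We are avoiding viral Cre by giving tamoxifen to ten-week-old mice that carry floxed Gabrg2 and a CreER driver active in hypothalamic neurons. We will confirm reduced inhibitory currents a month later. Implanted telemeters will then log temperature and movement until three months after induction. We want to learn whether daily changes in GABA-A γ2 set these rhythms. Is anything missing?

You need evidence that the neurons are alive while the telemeters are logging. Adult γ2 loss can resemble clean disinhibition at one month and kill cells over the next two. Switching to tamoxifen does not remove that risk, and patch recordings sample only survivors.

Reserve mice for weeks four, eight and twelve. Stain for cleaved caspase-3 and count neurons with a marker such as NeuN wherever your driver acts. Include tamoxifen-treated CreER mice without the floxed allele. Start telemetry before induction so that you can compare the onset of any change with that of degeneration. The evidence for death is mostly qualitative and comes from the paraventricular nucleus, so your timing may differ. Wherever cells disappear, the phenotype may be a lesion effect.

For your actual question, cross in a Rosa26 lox-stop-lox γ2 allele. Tamoxifen will then exchange the native gene for a constantly expressed copy in adulthood, avoiding developmental compensation. Confirm steady, near-normal protein at four times of day, inhibitory currents that persist without a day–night difference, and survival through the final recording.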